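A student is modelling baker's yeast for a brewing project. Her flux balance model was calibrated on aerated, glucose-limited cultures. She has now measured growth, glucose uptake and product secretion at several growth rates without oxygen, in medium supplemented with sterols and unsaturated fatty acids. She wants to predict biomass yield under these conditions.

Such rates arise as cells ferment sugar to pay for growth and upkeep. Maintenance is inferred from them as the modelled ATP production left over after explicit costs.

**1. Why is closing oxygen uptake insufficient?**

An aerobic remainder absorbs errors in assumed respiratory efficiency. In E. coli, total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but about 20 and nearly independent of growth rate anaerobically. Unless replaced, the aerobic values depress predicted yield.

**2. What should she do?**

She should close oxygen, allow the supplements, and fix measured growth and succinate secretion. With the old maintenance removed, she finds the ATP drain J at which minimum glucose uptake matches each measurement. She then fits J = NGAM + GAM × μ against growth rate μ. The intercept becomes the maintenance bound, and the slope becomes balanced ATP hydrolysis in the biomass reaction.

**3. Could she simply borrow 20?**

No, yeast needs its own fit. Even for E. coli, laboratories disagree, so she should test her model against ethanol rates withheld from fitting.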